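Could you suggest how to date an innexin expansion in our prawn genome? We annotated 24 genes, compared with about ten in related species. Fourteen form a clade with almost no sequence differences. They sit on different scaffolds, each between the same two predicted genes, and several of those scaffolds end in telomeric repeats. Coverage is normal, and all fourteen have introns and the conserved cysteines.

The same two neighbors recurring on different scaffolds tell me that something larger than an innexin has been copied. One candidate is an endogenous nimavirus. These large DNA viruses can carry intron-containing innexins and can sit in telomeric repeats. Your coverage and cysteines fit that explanation perfectly well, so postpone the dating.

Compare the scaffolds with known endogenous viruses. Then build a consensus of the shared region and walk outward until you reach both termini, allowing for hundreds of kilobases. Keep the host-looking stretches. Use protein profiles to seek viral polymerase, capsid and envelope genes.

Next, map the consensus to the assembly and divide the total nonoverlapping matched length by its length. Check this copy number against half the count of element-host junctions. If it is near fourteen, your clade may be one viral gene counted repeatedly, but verify membership locus by locus.

List viral copies separately and leave ambiguous fragments unresolved. Screen the related species likewise, and date only the host duplications that remain after checking for alleles.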